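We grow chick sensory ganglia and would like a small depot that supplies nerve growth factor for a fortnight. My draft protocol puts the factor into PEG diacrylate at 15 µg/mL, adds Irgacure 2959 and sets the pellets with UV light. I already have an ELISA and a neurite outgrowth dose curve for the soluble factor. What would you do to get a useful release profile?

I would keep the factor away from polymerisation, because light plus initiator can eliminate nearly all detectable protein at such low loading. Make empty pellets with 5% 3-sulfopropyl acrylate, an anionic comonomer that should hold this basic protein. After five days of washing, sterilisation and rinsing, bathe them for a day at 37 °C in five volumes of factor, starting at 2 µg/mL. Assay the leftover bath and each complete medium change. This extrapolates from IL-4, so check that late samples drive as much outgrowth as fresh factor at the same concentration.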